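Why distrust a poor response from a rich sample? An oily peptide can inhibit bacteria around an agar well at low doses but leave no zone at high doses. The explanation is unknown, but testing only high doses misses the antibiotic.

Detergent-like compounds binding bacterial lipids can likewise produce less fluorescence as their dose increases, probably because clusters quench the reporter dye. These cases share a downturn, though not necessarily a mechanism.

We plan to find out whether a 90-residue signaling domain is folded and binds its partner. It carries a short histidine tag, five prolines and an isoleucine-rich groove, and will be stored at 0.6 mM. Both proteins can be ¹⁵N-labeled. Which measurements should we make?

Once more, a greasy molecule is abundant enough that self-association could reduce its response.

| Case | High loading can hide | False conclusion |
|---|---|---|
| Peptide | Clear zone | Inactive |
| Lipid binder | Fluorescence | Weak binding |
| Domain | Core HSQC peaks | Unfolded |

For the domain, the cause is established: aggregation broadens rigid residues, so a folded protein can display mostly random-coil peaks.

If your HSQC looks like that, postpone refolding. Record a much longer spectrum near 20 μM, then add CHAPS by steps to about 10 mM, counting dispersed peaks each time. Unlike simple dilution, detergent may disrupt binding. Therefore also examine labeled partner without CHAPS, adding a slight excess of unlabeled domain and checking for diminished or displaced peaks.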